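Can cells in the same surroundings behave differently because of how they got there? Yeast can. Its ADH2 gene switch works strongly in cells raised on ethanol, but weakly in minimal-medium cultures that turn to their own ethanol after finishing their glucose. Possibly they can no longer make much protein.

Rat visceral fat also reflects its past. In a dish, the hormone angiotensin II turns down a fat-processing gene if the tissue came from a fed animal in the middle of the day, but not from a fasted one, probably because fasting depletes a signalling protein. In both, present conditions tell only part of the story.

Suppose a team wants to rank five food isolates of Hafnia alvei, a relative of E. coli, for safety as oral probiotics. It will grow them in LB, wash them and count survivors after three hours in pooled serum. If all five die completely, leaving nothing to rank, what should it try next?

Diluting the serum is tempting, but all five share an upbringing unlike their intended home, and its effects may last through the test. The broth is the counterpart of the yeast's earlier food or the rat's last meals. It might make every isolate fragile, hiding one that would survive on leaving the gut.

For these isolates that is only a suspicion. In probiotic E. coli, however, cells killed after LB can multiply in serum after glucose minimal medium, for reasons unknown. Limited evidence suggests that cells from mouse feces resemble the minimal-medium kind.

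The team should split each stock between LB and M9 with 0.4% glucose, adding only required supplements. It should match growth phase, test both together and rank by each isolate's highest survival, confirming where possible with uncultured fecal cells from colonized mice.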